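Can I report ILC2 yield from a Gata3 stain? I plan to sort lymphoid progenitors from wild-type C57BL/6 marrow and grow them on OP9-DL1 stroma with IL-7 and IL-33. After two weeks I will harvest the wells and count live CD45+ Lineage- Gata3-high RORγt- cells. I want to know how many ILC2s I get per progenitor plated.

**Best answer:** Yes. Origin becomes a concern when progenitors are transferred into Rag2-/- Il2rg-/- mice. In some colonies, their lungs already hold a few Lineage- CD127+ Gata3-high cells lacking ST2 and CD25, which can be mistaken for donor progeny. Labs differ in finding them, so anyone doing transfers should stain untransplanted, identically conditioned hosts.

Your experiment has no recipient mouse. The stromal line is CD45-negative, so the blood-lineage cells in each well descend from what you sorted. Use your planned gate and divide the count by the number of progenitors plated.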